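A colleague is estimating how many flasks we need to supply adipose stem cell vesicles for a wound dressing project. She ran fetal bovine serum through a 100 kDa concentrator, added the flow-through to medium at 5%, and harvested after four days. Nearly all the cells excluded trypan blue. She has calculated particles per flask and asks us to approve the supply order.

Hold the order, because her pilot may underestimate the achievable yield. That membrane strips most serum protein, including growth factors, so living cells may barely multiply, sometimes even at 10% serum. Precipitation removes comparable numbers of particles while sparing about four times more protein. She should mix serum 4:1 with sterile 50% w/v polyethylene glycol 6000, chill overnight at 4°C, spin at 1,500 × g for 30 minutes, and use the sterile-filtered supernatant at 5%. Since validation is limited, she should check proliferation against untreated serum before recalculating flask numbers.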